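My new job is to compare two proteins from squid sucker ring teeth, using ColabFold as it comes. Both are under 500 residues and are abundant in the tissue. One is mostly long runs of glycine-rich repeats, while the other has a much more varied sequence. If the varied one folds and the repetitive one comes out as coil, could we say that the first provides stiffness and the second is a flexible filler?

Identical settings make this look like a fair comparison, yet the samples differ in a property that can affect the method itself. Sequences built from a few residue types may get far fewer search hits, probably because biased matches are held back. A difference in available information can then pass for a difference in structure.

In our pair, the MMseqs2 search could serve the varied protein well and leave the repetitive one almost alone in its alignment. The error would favour exactly the story proposed, and we might dismiss a load-bearing protein as filler. Whether squid repeats suffer in this way is only my suspicion, borrowed from sparse work on silk.

I'll put the two per-residue depth profiles side by side, counting only non-gap sequences, before interpreting either model. If the repeats are poorly covered, I'll rerun both proteins unmasked with Jackhmmer on UniRef90, small BFD and MGnify, with initial cutoffs of 50% coverage and 20% identity. Repeats can gain hundreds of times more sequences this way. If depth rises and five new models agree on a fold, I'll report that the contrast depends on the alignment, and keep the repetitive protein as a structural candidate for diffraction or NMR to test.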